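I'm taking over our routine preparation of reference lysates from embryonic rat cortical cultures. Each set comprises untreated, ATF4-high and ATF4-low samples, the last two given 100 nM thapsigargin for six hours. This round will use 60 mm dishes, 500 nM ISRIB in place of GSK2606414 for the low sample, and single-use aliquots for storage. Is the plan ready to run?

One change swaps inhibitors that act at different points in a pathway. Such drugs can agree on one output and disagree on another, and their equivalence in one cell type needn't transfer.

Here both partly restore neuronal translation, but my samples are defined by ATF4. ISRIB can leave that nearly intact in cortical neurons, despite blocking it in HEK293 cells. My "low" tubes could hold almost as much as my "high" ones.

I can't treat ISRIB as a substitute for PERK inhibition, then. The difference is unexplained and other labs' findings vary, so I'll first run a small blot of vehicle, thapsigargin alone, and thapsigargin with either 500 nM ISRIB or 2 µM GSK2606414. Parallel HEK293 wells will test the ISRIB stock. If it works there but leaves the cortical band strong, I'll keep GSK2606414 for the ATF4-low lysate.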